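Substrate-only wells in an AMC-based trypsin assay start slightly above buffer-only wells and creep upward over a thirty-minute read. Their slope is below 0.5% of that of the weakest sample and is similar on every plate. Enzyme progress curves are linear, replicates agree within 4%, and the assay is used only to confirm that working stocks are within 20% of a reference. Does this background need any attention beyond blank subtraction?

No, blank subtraction is enough. A background below 0.5% of your weakest sample is well inside your 4% replicate scatter and has no practical bearing on a 20% acceptance limit. The small starting offset is normal and comes from traces of free AMC and weak fluorescence of the intact substrate, while the creep is consistent with slow spontaneous hydrolysis.

Keep substrate-only wells on each plate and subtract their mean slope from both the samples and the reference. If that slope ever climbs to several times its usual value, use fresh buffer and a new substrate aliquot. Otherwise, carry on as you are.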